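A score fed by an incidental trait flatters whatever has most of that trait.

Anisotropy assays detect a protein because a fluorescent probe tumbles more slowly when attached to it. Leftover nucleic acids in cell extracts also lift the signal, probably through viscosity, and so resemble protein that is not there.

Protein interaction predictors are ranked by how often their best guesses prove right. Proteins bind themselves far more often than they bind a random partner, so favouring self-pairs earns a high rank with little skill at finding partners.

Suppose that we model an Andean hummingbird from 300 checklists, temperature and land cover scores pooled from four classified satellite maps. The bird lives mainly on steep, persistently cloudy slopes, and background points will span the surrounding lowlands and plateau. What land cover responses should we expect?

This score also has a side input that can masquerade as its subject.

- Intended quantity: protein, partner finding, actual cover.
- Side input: nucleic acids, self-pairs, map agreement.
- False reading: binding, superior skill, habitat avoidance.

Maps are often poorer on cloudy slopes, and disagreement spreads scores thinly. Suitability may therefore fall with nearly every class, although that needs checking for this bird.

Pooled values combine cover and agreement, so map each pixel's greatest class value, omitting open water. If uncertainty is responsible, suitable sites should have lower maxima than the background. In that event, hold back statements about avoidance or edges until ground data can distinguish mosaics from misclassification.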